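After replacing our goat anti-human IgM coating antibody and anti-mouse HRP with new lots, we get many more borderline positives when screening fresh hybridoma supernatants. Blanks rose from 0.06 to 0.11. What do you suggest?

My best bet is that the new conjugate is effectively stronger, or cross-reacts more with human IgM or the goat coat, pushing negatives over your old cutoff. The new coat may also be capturing mouse immunoglobulin, especially IgM, although that alone wouldn't raise the blanks.

Run one plate with all four combinations of old and new coat and conjugate, if you have any left. Test medium, an irrelevant mouse IgG and IgM, a weak true positive and several borderline supernatants, each with and without human IgM.

If background follows the conjugate, dilute it another two- to fourfold, checking that the weak positive survives. If medium wells rise only with human IgM, use a conjugate adsorbed against human immunoglobulins, including IgM. If supernatants read above medium without human IgM, mainly on the new coat, use a mouse-adsorbed coat, but test it first, since it may still capture mouse IgM through shared mu chain epitopes. If mouse IgM is the culprit and you only want IgG clones, use an Fc gamma-specific conjugate or protein G-HRP. Protein G binds goat IgG, so it needs an F(ab')2 coat, and it may miss weak hits. Titrating the coat from 0.5 to 4 µg/mL may also help. Failing that, request replacement lots or coat purified human IgM directly.

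Reset the cutoff using negative hybridoma supernatants (mean plus three standard deviations), since medium underestimates their background. Meanwhile, keep the borderline cultures fed and retest in two or three days, taking forward those whose signal depends on human IgM.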